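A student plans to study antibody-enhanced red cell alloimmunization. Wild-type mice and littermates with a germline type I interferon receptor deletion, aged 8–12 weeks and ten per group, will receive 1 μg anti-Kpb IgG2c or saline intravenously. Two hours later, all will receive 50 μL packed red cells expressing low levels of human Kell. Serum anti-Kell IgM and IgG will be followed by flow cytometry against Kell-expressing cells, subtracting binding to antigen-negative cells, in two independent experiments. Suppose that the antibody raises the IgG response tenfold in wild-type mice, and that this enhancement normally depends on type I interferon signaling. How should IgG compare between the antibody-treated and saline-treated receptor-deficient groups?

All type I interferons signal through the same receptor, so deleting it removes the signal that enhancement requires. Lifelong deletion could in principle allow compensation, but another pathway would have to replace that signal in the responding immune cells. Type III interferon acts mainly on epithelia, and interferon gamma drives a different programme, so there is no good reason to expect rescue here. The deletion may also lower the baseline response, which makes saline-treated knockouts the right comparison.

Anti-Kell IgG should therefore be similar in antibody-treated and saline-treated receptor-deficient mice, with the tenfold enhancement seen in their wild-type littermates largely or entirely lost.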